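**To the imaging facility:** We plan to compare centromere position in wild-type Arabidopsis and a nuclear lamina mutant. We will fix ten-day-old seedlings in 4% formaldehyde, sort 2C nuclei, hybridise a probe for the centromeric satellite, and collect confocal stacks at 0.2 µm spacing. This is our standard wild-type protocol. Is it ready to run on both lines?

**Reply:** One step gives me pause: a stabilising treatment chosen for one sample is being applied to another with different architecture. Whatever holds a structure together can also shut a probe out, so that plentiful material seems scarce. Certain antibody fragments, for instance, leave stabilised HIV envelope assemblies unbound yet attach to lone subunits, probably because neighbouring subunits cover their site.

Your stabiliser is formaldehyde, and your site is satellite DNA. If the mutant's most altered nuclei go dark, you will measure the more normal remainder and understate the phenotype. For Arabidopsis this is only a suspicion. In Marchantia lacking the lamin-like protein NMCP, however, fixation that suits wild type can erase an abundant repeat's signal, which 0.1% formaldehyde recovers. The mechanism is untested.

Before booking the full run, please pilot 0.1%, 0.3% and 1% in both lines, each for thirty minutes under vacuum at the same temperature. Count the fraction of intact nuclei with signal. Then adopt one concentration that gives high, similar detection, preserves DAPI outlines in both, and keeps the familiar wild-type pattern.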